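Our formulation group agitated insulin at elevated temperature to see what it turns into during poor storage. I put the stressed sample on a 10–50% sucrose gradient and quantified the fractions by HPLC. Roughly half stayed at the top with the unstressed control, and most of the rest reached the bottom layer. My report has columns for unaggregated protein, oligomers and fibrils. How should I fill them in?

Writing "half fibrils" could hide dense oligomers that sediment to the same layer. First spin the stressed sample without sucrose at 100,000g for 30 minutes, and enter the percentage removed from solution under fibrils. Then run the supernatant on your gradient, dividing the remaining percentage between unaggregated protein, which follows the control, and oligomers, which run anywhere deeper. Dense oligomers that resist pelleting are known chiefly from one synuclein variant, so validate this for insulin. The spin should clear preformed fibrils, and microscopy should show a fibrillar pellet and a fibril-free supernatant.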